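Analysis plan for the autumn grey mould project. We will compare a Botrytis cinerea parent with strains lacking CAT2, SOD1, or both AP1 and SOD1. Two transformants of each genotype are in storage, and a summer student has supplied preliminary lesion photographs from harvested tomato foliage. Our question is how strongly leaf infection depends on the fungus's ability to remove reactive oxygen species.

The preliminary photographs will not determine our conclusions, since even a double mutant can appear only mildly affected on detached tomato. The primary dataset will come from concurrent inoculations of tomato and attached bean, Nicotiana benthamiana and Arabidopsis with ungerminated conidia. Each of three runs will include five plants per host and at least three sites per strain per plant.

The response will be infected area minus droplet area at 48–60 hours, scaled to the matching parental mean for host and run. Lesion frequency will accompany it. Strain, host and strain × host will be fixed effects, with run and plant as grouping factors. A supported interaction will trigger separate reporting by host, and null findings will apply only to the tested assays.

The mechanistic endpoint will be the mutant/parent ratio on RBOHD activation-impaired Arabidopsis divided by the same ratio on wild type. A confidence interval wholly above one will indicate preferential rescue, even if recovery is incomplete.

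Transformants that disagree or grow poorly will not be interpreted. Because the reason for tomato's insensitivity is unestablished, we will also compare attached with detached tomato.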